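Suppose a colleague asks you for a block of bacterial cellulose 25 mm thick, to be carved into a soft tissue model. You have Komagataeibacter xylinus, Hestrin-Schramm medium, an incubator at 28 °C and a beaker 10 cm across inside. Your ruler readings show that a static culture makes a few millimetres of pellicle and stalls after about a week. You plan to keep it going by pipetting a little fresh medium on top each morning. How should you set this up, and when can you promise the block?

Think first about what holds that pellicle up. It is only floating, and as it gains weight, even a millimetre of added medium can submerge it. The bacteria then start another at the new surface. This repeats every few days, and you harvest a stack of loose sheets. So you must anchor the first pellicle.

Take woven stainless steel mesh with openings near 1 mm. You may be tempted to go finer for easy peeling, but the cellulose has to grow into those openings. At about 0.2 mm, it just rests on top. At 2 mm, it grips so hard that you lose more at harvest.

Hang the sterile mesh from the rim, rigid and level, with comfortably more than 25 mm of headspace. Pour in inoculated medium until the meniscus sits at the mesh, so that the first pellicle forms within the weave.

Once it has formed, feed about 1 mm daily from above. In millilitres, that is 0.1 times the internal cross-sectional area in square centimetres. Our beaker has about 79 square centimetres, so it gets about 7.9 mL. The mesh stays put while the pellicle grows upward.

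Measure the thickness every day, and expect it to gain slightly less than a millimetre. Tell your colleague to allow roughly a month from the first feed. If you see liquid gaps between layers, check the attachment first, and then cut the feed if medium keeps pooling.

Finally, peel the block off, wash it and slice it vertically. Bonded layers are normal, but layers that slide apart mean failure. An identically fed beaker without mesh will show you what the anchor contributed.

Remember that the aperture advice rests on limited, qualitative evidence, and the feed depth is approximate. With another strain, medium or temperature, try values on either side, scoring attachment, layer separation and cellulose left on the mesh.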